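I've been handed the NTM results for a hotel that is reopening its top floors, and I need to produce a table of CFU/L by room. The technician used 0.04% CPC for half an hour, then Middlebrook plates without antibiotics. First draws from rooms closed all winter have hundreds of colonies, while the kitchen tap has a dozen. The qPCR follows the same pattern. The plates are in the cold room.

Months of stagnation worry me, because CPC may have left plenty of ordinary bacteria alive. Those busy plates could be under 10% NTM even if the kitchen's exceed 75%. Can I lean on qPCR? No, both populations can climb together. I'll request heterotrophic counts to see where selectivity is doubtful.

Above all, I need identities. I'll take random picks, at least 10% per sample and all twelve from the kitchen, for bead-beating extraction and MALDI-TOF against a mycobacterial library. Beside each raw count I'll put that count × (confirmed NTM ÷ isolates analyzed).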